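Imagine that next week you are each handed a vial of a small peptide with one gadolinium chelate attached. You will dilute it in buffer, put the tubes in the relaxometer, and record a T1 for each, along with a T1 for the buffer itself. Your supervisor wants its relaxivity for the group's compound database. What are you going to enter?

Hold off on drawing that line. Relaxivity in a probe like this can double from twenty micromolar to two millimolar, leaving one slope too high for dilute solutions. Why would it climb? My best guess is that the peptides gather into larger, slower-tumbling groups.

So measure replicates at 0.02, 0.2 and 2 mM gadolinium. Subtract a carefully measured buffer 1/T1 from each tube's 1/T1, and divide by that tube's concentration. If the answers match within error, enter one relaxivity. If they differ, begin by entering each with its concentration.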